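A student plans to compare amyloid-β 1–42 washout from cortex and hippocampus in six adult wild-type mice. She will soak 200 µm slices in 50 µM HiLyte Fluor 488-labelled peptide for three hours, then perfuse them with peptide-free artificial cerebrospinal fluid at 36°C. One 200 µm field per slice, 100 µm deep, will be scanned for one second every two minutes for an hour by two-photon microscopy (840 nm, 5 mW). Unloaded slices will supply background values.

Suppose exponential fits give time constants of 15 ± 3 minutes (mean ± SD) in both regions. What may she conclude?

Fluorescence washout is most easily interpreted for photostable, soluble tracers that do not bind tissue, so the question is how closely labelled amyloid-β fits that description.

Bleaching could give identical decays in both regions. To produce a 15-minute time constant, however, each scan would have to destroy about 12% of the signal. The field receives only about 30 seconds of scanning in total, at a modest 5 mW, with excitation confined to a thin plane that mobile peptide can replenish. Such a loss is unlikely. Comparing a previously unscanned field at the end would confirm this cheaply.

The peptide is less like an inert tracer in its binding and self-association. Three hours at 50 µM will probably produce oligomers and some larger aggregates, alongside membrane-bound and internalized material. With a rough tissue diffusion coefficient of 5 × 10⁻⁷ cm²/s, free monomer would leave a 200 µm slice with a time constant of about one to five minutes, depending on whether both faces are perfused. Fifteen minutes is therefore plausible for washout slowed by binding or assembly. Stable deposits would appear as puncta and a persistent plateau, which should be fitted and reported separately. This limits what the rate represents without invalidating the comparison between identically loaded regions.

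She may conclude that the removable pool of labelled peptide washes out with a time constant of about 15 minutes in both cortex and hippocampus, with no large regional difference under these conditions. Differences of a few minutes remain possible, and the figure should not be presented as a rate for pure monomer or for clearance in the living brain.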